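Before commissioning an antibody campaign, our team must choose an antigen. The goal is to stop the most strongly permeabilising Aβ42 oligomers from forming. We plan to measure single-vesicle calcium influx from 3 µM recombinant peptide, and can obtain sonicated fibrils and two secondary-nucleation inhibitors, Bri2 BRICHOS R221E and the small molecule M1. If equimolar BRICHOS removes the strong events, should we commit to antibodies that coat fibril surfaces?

Most teams would add BRICHOS at the start, watch the strong signal vanish and choose fibrils. But BRICHOS suppresses these recombinant Aβ42 oligomers even when they already exist. You could end up funding antibodies that coat fibrils well and leave your target forming.

Check your preparation by briefly incubating halves of a midpoint sample with equimolar BRICHOS or buffer. Count strong and weak events, including a BRICHOS-only control. A fall means this inhibitor cannot select your antigen.

Base the choice on three results instead. Fit both populations alongside fibril growth at 2, 3 and 5 µM peptide, including primary nucleation from monomer. Compare reactions with and without 1.5% seeds, relative to monomer. Finally, test 0, 5 and 20 µM M1 against 3 µM peptide.

In this system, strong oligomers appear early, seeds yield mostly weak ones, and M1 leaves the strong ones dominant. That suggests a primary origin without excluding some supply from fibrils. Hold the fibril campaign unless all three tests tie your target to fibril surfaces.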